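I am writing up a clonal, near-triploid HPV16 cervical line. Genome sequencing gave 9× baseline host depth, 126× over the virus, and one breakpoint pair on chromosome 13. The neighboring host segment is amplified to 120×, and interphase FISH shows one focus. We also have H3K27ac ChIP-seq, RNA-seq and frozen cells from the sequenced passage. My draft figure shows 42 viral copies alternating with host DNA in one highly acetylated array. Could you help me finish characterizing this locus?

Divide the copies among arrangements before putting 42 on the figure. A virus-only, head-to-tail array has just two host junctions however long it is, so 9× sequencing can miss it while finding the alternating array's repeated junctions. Interphase FISH can merge neighboring arrays or miss a faint one. Your count could be slightly or severalfold too high.

1. Calculate the totals. Ploidy × viral depth / baseline depth gives 3 × 126 / 9 = 42 viral copies. The flank gives 40, or 38 after subtracting two unamplified alleles, if that is your karyotype. This rough agreement does not exclude another array.

2. Run Southern blots with a viral probe. Check for episomes with an enzyme that does not cut the virus. Then use one that cuts once. Head-to-tail repeats and episomes yield a 7.9 kb band, whereas alternating repeats yield junction bands predictable from your breakpoints. Calculate f = junction-band signal / total viral signal. About 42 × f copies lie in alternating repeats, and this is the correction that matters most.

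3. Perform fiber-FISH on combed DNA, with viral and flanking probes in different colors and a DNA counterstain. Classify every virus-positive fiber, aiming for about a hundred, including those without flanking signal.

4. Count viral signals along alternating fibers. For continuous viral tracks, convert length with your calibration, typically 2 kb/µm, and divide by 7.9 kb. Use the highest counts because fibers break, remembering that long arrays may come from a minority of cells. Fiber proportions are not copy proportions.

5. Compare the alternating count with 42 × f and the flanking estimate. Use the sequenced passage, since copy numbers drift.

6. Treat viral H3K27ac enrichment as an average over all arrays. Base chromosome 13 claims on junction-spanning fragments and flanking DNA, and compare fusion transcripts with total E6/E7 RNA to see whether this site explains expression.

Until then, write that the data support an alternating array without excluding virus-only arrays. If you find one, fiber-FISH alone will not locate it.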